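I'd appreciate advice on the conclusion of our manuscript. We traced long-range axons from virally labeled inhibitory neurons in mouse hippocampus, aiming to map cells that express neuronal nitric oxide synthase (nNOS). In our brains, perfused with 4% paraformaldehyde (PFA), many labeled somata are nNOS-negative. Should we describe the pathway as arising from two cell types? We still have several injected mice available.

Hold that claim, because 4% PFA can make roughly half the positive somata appear negative. Fix your remaining brains briefly in 1%, without 4% perfusion, since reducing time alone may be insufficient. Pilot the shortest duration preserving morphology and reporter. Evidence is limited, so stain 4% sections simultaneously.

Recalculate the percentage of labeled somata containing nNOS per mouse, using thin confocal planes because pyramidal cells will also stain. Even then, negative somata may have positive processes, so inspect those and your recombinase-negative controls before proposing a second cell type.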